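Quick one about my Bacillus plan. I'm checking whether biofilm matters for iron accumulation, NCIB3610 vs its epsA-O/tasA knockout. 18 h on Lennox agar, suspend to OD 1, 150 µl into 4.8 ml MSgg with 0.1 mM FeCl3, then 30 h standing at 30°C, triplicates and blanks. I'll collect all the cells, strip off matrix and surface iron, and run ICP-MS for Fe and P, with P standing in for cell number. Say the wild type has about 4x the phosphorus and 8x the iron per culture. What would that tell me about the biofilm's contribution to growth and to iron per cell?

With phosphorus as the measure of cell number, eight times the iron in four times the cells gives twice the iron per cell. The question is whether anything besides biofilm formation is likely to produce those ratios.

Deleting the matrix genes could slow growth through side effects, and loss of TasA can affect cell physiology. However, these genes mainly make and export matrix, rather than running central metabolism or regulation, and matrix mutants generally grow well in shaken medium. An intrinsic defect large enough to cost three quarters of the yield is unlikely. In standing culture, the wild type forms a pellicle at the air surface while the mutant remains largely in oxygen-poor liquid. That advantage is part of what the biofilm contributes. A shaken growth comparison would confirm the distinction.

Extracellular iron also deserves consideration. Each culture contains about 27 µg of iron, much of which can precipitate or bind matrix, so retaining a few percent could rival the cellular pool. The stripping step addresses exactly this, and negligible iron in the final wash would support its effectiveness, although cell-free blanks alone cannot. Phosphorus per cell can also shift with growth rate and sporulation, but MSgg is phosphate-rich, and with the matrix removed such shifts are unlikely to account for a fourfold difference. They mainly make the twofold figure approximate.

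The result would indicate that biofilm formation supports about four times as much growth in standing MSgg at 30 h, and about twice as much iron per cell, strictly measured as Fe/P. The extra iron is therefore more than a consequence of having more cells. It would not show that better iron acquisition causes the extra growth, or that the matrix captures iron directly, since better oxygen access could raise both growth and the demand for respiratory iron proteins.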